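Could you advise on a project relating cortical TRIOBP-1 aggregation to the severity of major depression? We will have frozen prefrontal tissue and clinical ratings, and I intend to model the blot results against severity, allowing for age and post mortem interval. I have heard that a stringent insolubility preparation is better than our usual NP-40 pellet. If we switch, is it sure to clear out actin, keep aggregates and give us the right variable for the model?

Yes, in rodent brain it removes detectable actin and keeps aggregated DISC1, whereas mild washing leaves both. And yes, you should switch. In at least one collection of human cortex, depression goes with roughly half as much TRIOBP-1 in mild pellets but much more frequent detection in stringent ones. Your usual pellet could give the model the wrong sign.

The surviving TRIOBP-1 is likely to be aggregate, although its resistance to detergent does not prove that. Some aggregated tau is lost in these washes, so a blank lane cannot clear a donor. Any link with severity is still yours to test.

Take Triton-insoluble material through cold washes in 1.6 M sucrose with Triton, then 1 M NaCl with an overnight DNase digestion, and finally two rounds of 0.5% sarkosyl, spinning at 130,000 × g for 45 minutes. Confirm on pilot tissue that actin goes and a known aggregate stays.

Because bands may be too faint to quantify, score them blind to the ratings as detected or undetected. Use that outcome in a logistic regression on severity and your covariates.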